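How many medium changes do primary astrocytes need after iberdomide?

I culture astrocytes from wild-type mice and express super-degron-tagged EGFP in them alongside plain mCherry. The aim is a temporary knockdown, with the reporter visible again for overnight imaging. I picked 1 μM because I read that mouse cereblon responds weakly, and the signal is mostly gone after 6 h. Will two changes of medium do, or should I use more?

Change the concentration first. Mouse cereblon handles this tag well enough that 10 nM halves the reporter in roughly half an hour, and 1 μM is hardly quicker. The big difference comes afterward. Cells given 10 nM regain around 70% of their signal in 3 h and retain it at 24 h. Cells given 0.1–1 μM brighten at 3 h and then dim by 6 h, which would be during your imaging. A repeat wash apparently does not stop that, and whether many washes would is unknown.

This behavior is known from mouse cell lines, so run a pilot in your astrocytes:

1. Apply 1, 3, 10 or 30 nM for 6 h, then rinse and refeed without drug. Include vehicle wells washed alike and wells that stay treated.
2. Record a pretreatment value, then values 0, 3, 6 and 24 h after refeeding.
3. Subtract background from EGFP, divide by mCherry and normalize to vehicle.

Use the least drug that gives adequate knockdown and holds or improves on its 3 h level at 6 and 24 h.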